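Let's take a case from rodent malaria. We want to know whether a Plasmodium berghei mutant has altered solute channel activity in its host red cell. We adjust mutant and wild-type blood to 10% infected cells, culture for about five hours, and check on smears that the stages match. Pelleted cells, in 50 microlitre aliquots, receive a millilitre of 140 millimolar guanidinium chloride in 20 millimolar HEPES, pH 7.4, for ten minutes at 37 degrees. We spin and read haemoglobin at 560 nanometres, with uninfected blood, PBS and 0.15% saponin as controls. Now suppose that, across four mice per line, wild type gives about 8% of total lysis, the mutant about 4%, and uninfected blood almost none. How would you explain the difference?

The assay depends on guanidinium entering infected red cells through parasite-induced channels, with chloride and water following until the cells burst. The solution is roughly isotonic, and the near absence of lysis in uninfected blood shows that background entry is small over ten minutes. At 10% parasitaemia, 8% and 4% of total haemoglobin correspond to roughly 80% and 40% of infected cells lysing, assuming similar haemoglobin per cell.

One alternative is that the mutant simply develops more slowly, since channel activity rises as the parasite matures. To explain the result, however, about half of the cells that would otherwise be susceptible would have to remain at an early, impermeable stage. A lag that large should be obvious on the smears, and the stages match after culture.

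Another possibility is a difference in the host cells. P. berghei favours reticulocytes, and cell age or haemoglobin digestion could affect both the swelling tolerated and the signal released. Mutant-infected cells would need to contain half as much haemoglobin, or occupy a markedly different red cell population, consistently across four mice. That is unlikely with matched stages and comparable infections, and the existing smears can show any gross difference in reticulocyte occupancy.

The likeliest explanation is therefore that the mutant induces less solute channel activity in its host cell, so guanidinium enters more slowly and fewer cells reach their bursting volume within ten minutes. This could reflect fewer channels delivered to the membrane, poorer activation or altered transport through each channel, and it does not show that the mutated protein forms the pore. Because lysis is a threshold response, half the lysis need not mean half the permeability. A time course giving the half-time to lysis would quantify the defect, and complementation would tie it to the gene.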